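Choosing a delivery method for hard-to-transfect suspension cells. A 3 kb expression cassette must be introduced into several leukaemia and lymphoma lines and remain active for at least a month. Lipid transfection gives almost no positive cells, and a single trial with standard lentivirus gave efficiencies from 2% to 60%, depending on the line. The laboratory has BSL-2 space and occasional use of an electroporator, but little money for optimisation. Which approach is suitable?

Stay with lentivirus, since 3 kb packages easily and integration gives lasting expression. Even 2% is usually enough with selection.

1. Use an EF1α or SFFV promoter, because CMV is often weak in blood cells, and include a puromycin or fluorescent marker.
2. Concentrate the virus cheaply with PEG and try three doses per line.
3. Spin cells and virus at 800 to 1,000 g for 90 minutes at 32°C with 4 to 8 µg/ml polybrene. Use protamine sulfate if polybrene is toxic.
4. Sort or select after 72 hours, setting the drug dose by kill curve. Keep cultures dense and freeze early stocks.

For stubborn lines, try RetroNectin or test another envelope, such as RD114-TR, since cells that resist entry through the standard VSV-G may admit others. Failing that, electroporate a piggyBac or Sleeping Beauty transposon with its transposase. Ordinary plasmid would be diluted out well within a month.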